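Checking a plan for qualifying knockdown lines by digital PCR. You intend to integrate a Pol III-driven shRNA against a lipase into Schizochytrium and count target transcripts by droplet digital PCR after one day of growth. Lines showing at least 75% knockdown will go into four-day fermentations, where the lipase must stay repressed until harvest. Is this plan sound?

Transcript counts reflect transcription and silencing at the time of sampling, and both can change during a run. In Schizochytrium, shRNA knockdown can weaken as cultures age, so even a precise day-one count may overstate repression at harvest. No dependable discount exists.

Assay three independent transformants at 24, 60 and 96 h against same-age controls without shRNA, using a reference gene stable across growth phases. If fading pushes lines below your threshold, try co-expressing fission yeast RNA-dependent RNA polymerase, although its benefit is established only for a reporter. Apply the 75% cutoff at 96 h.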